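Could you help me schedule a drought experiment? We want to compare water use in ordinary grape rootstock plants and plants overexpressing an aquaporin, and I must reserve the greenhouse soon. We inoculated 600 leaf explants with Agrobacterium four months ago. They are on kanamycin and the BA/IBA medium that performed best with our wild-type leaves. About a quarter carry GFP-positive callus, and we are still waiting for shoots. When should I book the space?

Fluorescent callus without shoots arises when cells take up the gene and divide but do not go on to form buds. Your medium suited uninfected leaves, and cells under selection may need other hormones. Waiting or infecting harder is unlikely to help, so postpone the booking.

1. Inoculate fresh explants and screen under kanamycin. Above all, try IAA alongside IBA, because they are not interchangeable. Pair each, at every 0.1 mg/L from 0.1 to 0.5, with BA at 1.5, 2.0, 2.5 and 3.0 mg/L.
2. If material is short, favour 2.5 mg/L BA with 0.4 mg/L IAA, adjacent doses and a small original-medium control. That starting point has little evidence behind it and needs checking in your rootstock.
3. Divide about 150 explants per treatment among several batches and at least four plates. Maintain their assigned hormones from preculture through shoot formation.
4. Compare independent fluorescent shoots per inoculated explant.

Allow about six weeks for buds, possibly five for elongation, and further time for rooting, with heavy losses. Book once confirmed plants are being multiplied.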